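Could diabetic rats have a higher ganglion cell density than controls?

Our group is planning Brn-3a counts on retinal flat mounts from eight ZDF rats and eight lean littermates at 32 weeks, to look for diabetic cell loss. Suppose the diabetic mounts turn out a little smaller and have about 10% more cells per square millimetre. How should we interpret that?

Best answer: Numbers like those can arise when mounts include different amounts of periphery, where rat ganglion cells are scarce. Less periphery gives a higher mean from unchanged cells. Diabetic ZDF mounts do tend to be smaller, though the reason is unsettled.

Orient your maps by the superior pole, align their optic discs, close the cuts, and average each retina's density over only the area all sixteen share. Expect the excess to shrink to a few percent, with neither measure showing a significant difference at this age. Make that your comparison, and publish whole-mount density beside it.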